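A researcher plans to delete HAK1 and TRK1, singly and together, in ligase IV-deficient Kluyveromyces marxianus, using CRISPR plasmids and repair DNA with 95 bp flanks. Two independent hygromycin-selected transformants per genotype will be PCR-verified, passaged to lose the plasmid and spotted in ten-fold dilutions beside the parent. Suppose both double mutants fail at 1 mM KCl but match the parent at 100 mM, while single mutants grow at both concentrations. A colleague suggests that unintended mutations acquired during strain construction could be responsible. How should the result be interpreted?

Without ligase IV, Cas9 breaks are repaired mainly by homologous recombination, favouring the designed deletions and limiting stray insertions. Trk1 and Hak1 both import potassium efficiently, while at high external concentrations nonspecific routes suffice.

For unintended mutations to explain the result, both independent double mutants would need a defect that is specifically rescued by potassium, yet absent from all four single mutants made the same way. That is very unlikely, and normal growth at 100 mM excludes general sickness.

The result indicates that HAK1 and TRK1 have overlapping roles in potassium uptake. Either alone supports growth at 1 mM KCl, at least one is required there, and both are dispensable at 100 mM.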